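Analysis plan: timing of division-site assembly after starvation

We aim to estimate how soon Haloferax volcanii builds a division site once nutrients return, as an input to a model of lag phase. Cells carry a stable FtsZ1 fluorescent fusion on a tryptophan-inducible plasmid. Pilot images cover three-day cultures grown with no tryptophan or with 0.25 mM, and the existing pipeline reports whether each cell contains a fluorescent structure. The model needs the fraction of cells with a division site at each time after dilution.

The endpoint will be a midcell ring, since counting any structure would credit many starved cells with a division site at time zero. We will also keep the conditions separate even if their focus frequencies match. Stationary leak gives multiple small spots, whereas continuous induction tends to give one focus about ten times brighter, probably an inclusion body. Treating that focus as a stalled division site would distort the lag estimate.

1. Precultures will lack tryptophan. We will confirm that the strain carries trpA, so that no inducing supplement is needed.
2. At dilution, we will split cells into an uninduced arm and arms titrated up to 0.25 mM, all with the same plasmid. Uninduced cells regrown for 12 to 18 hours will define baseline expression. Continuously induced pilot cultures will not supply model inputs.
3. Acquisition settings will be shared and will span at least tenfold in intensity without saturation. Scorers will also see a labelled, rescaled view, initially capped at a tenth of the induced maximum above background, so that faint rings are not missed.
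4. Rings and foci will be tallied separately, with the number, size and intensity of spots. Mean pixel value minus background will be plotted per cell on a log scale, alongside plasmid-free controls.
5. We will sample at 0, 6, 12 and 18 hours, adding earlier points to resolve ring onset. We expect dim spots to give way to rings within roughly 6 hours and disappear by about 12, although faint rings may remain. Any arm retaining bright single foci will be repeated with less or shorter induction.
6. The model will receive ring-bearing cells divided by all cells, per culture and time, from arms whose spots clear.

The expected ratio and times are provisional, and aggregation is inferred only from brightness and persistence. Steps 4 and 5 will check those features in our strain.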